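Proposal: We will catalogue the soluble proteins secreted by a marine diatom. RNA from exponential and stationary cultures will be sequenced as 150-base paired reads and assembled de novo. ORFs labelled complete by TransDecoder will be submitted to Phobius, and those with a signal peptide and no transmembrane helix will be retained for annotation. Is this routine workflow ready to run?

Review: My concern is that sequences are permanently discarded on a test of their ends, although nobody has verified where those ends are. A motif that is recognised partly by its position can go unrecognised when an earlier step adds material ahead of it.

TransDecoder can add such material by choosing a start upstream of the real one, and "complete" does not certify that choice. Phobius may then take the displaced signal peptide for a transmembrane helix, and your catalogue would lose a secreted protein. Excluding 5′-partial ORFs risks further losses, since some contain an entire protein behind a translated leader. The practical evidence is limited and comes from invertebrates, so for a diatom this is a suspicion, which the following revision would test.

Please submit all ORFs to Phobius. Where there is no signal peptide but a helix begins in roughly the first 70 residues, delete everything before the nearest methionine upstream of that helix and run Phobius again. The window is provisional, so widen it if rescues are still common at its edge. Keep a revised start only when a signal peptide appears. As you are screening a whole proteome, guard against trimmed membrane anchors by checking homolog starts and confirming cleavage with a second predictor. Flag the rescues, merge them with the original positives, and only then remove proteins with remaining helices.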